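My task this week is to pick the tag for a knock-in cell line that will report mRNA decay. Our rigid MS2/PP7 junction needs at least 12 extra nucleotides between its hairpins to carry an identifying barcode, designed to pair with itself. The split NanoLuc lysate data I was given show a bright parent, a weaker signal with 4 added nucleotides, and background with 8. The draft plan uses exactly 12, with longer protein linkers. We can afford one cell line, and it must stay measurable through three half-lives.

The barcode pairs with itself, so its 12 nucleotides make only about six base pairs. At 33 degrees per pair, that is 198 degrees from the bright parent, leaving the reporter halves facing nearly opposite ways. Counting each nucleotide as a step would give a reassuring 396 degrees. Three half-lives mean an eightfold drop, and a tag that starts near background cannot show one. Longer linkers offer a modest gain at best.

The dark 8-nucleotide addition fits this picture, since four pairs give about 130 degrees, near the expected trough. It does not mean that everything longer will fail. Padding the barcode to 18, 20 or 22 nucleotides gives about 297, 330 or 363 degrees. At 0.28 nm per pair, those add 2.5 to 3.1 nm, which should cost some light but leave a signal.

Before committing, I will do the following.

1. I will fold every complete tag, recount its added pairs, and check the dark one for misfolding.
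2. I will extend the series to 24 added nucleotides in steps of two. The phase model comes from one scaffold family, so I need to see the rebound myself.
3. I will test both hairpin orders before changing stems or linkers.
4. I will use the exact fusions intended for the cells, because a bulkier reporter can shift the best spacer.
5. I will titrate RNA and compare matched amounts, using low-affinity SmBiT and dividing by reporter without RNA. Single hairpins and a binding-defective mutant should stay dark, and a flexible tag will provide a benchmark.

The titration also matters for decay, because excess RNA separates the halves, so losing RNA could initially raise the light. My provisional choice is 20 added nucleotides, provided its signal tracks an eightfold dilution and stays clear of background.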